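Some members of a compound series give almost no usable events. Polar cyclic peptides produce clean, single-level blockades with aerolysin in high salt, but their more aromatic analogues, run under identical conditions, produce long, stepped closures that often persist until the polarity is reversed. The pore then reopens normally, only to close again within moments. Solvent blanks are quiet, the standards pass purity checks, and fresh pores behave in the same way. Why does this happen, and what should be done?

The aromatic analogues are most likely sticking inside the pore and overloading it at a concentration that suits the polar ones. High salt strengthens hydrophobic interactions, and the steps probably reflect a bound molecule shifting or others joining it. Reversal clears the pore, but the next capture blocks it again. Small aggregates are the other good candidate, and purity checks would miss them.

Try these in order:

- Dilute tenfold to a hundredfold, aiming for single-level events that clear by themselves. Aromatic microcystins can need 25 nM or less in 4 M KCl, but other peptides need their own dilution series. Closures that become rarer but last just as long suggest single molecules binding, while a disproportionate loss of stepped events suggests aggregation or multiple occupancy.
- Vary the voltage. Raising it helps if the molecule can pass through, as microcystins appear to, so try about 160 mV for rings of similar size. If closures lengthen, lower it to help a trapped molecule escape backwards.
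- Spin the sample in recording buffer and assay the supernatant by HPLC. A loss points to poor solubility.
- Reduce the salt to 1 or 2 M, accepting a smaller signal. If needed, add a few percent methanol or DMSO, with a matched blank.

If closures persist, trigger a brief automatic reversal after about ten seconds of blockade, since valid events can last seconds. Calculate rates from open pore time, and treat interrupted dwell times as lower limits. The first blockade level may still identify the compound. Failing that, try a wider pore such as alpha-hemolysin. Rerun one polar analogue under whichever conditions you adopt so that the series stays comparable.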